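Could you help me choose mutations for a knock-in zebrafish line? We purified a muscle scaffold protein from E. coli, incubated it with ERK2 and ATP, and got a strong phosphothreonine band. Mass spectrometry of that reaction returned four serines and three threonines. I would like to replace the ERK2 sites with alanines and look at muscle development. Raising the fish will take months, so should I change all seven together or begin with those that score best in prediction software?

First establish which sites ERK2 added. Even without a kinase domain, a eukaryotic protein can leave E. coli with phosphoserine, phosphothreonine and phosphotyrosine detectable by antibodies or mass spectrometry. How often is unknown, and phosphatase may not erase them.

Blot and map one batch untreated, without kinase and with ERK2. Divide unsaturated blot signals by substrate amount and subtract the no-kinase value. Require a reproducible gain dependent on ATP and active ERK2. Shortlist only sites that appear or increase, whatever their prediction scores, and confirm that mutating them reduces new incorporation before making fish.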